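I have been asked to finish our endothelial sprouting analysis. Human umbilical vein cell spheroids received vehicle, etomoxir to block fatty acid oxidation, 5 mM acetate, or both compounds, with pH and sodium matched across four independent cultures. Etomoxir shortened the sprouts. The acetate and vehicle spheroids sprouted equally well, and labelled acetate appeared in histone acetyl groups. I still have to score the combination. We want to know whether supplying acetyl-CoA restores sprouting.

Could anything hide a recovery here? In airway epithelium, 5 mM acetate or citrate can stop differentiation even after pH adjustment, possibly through feedback on fatty acid oxidation. A rescue can then fail although acetyl-CoA was delivered. In that position I would lower the dose and separately restrict cytosolic acetyl-CoA production, accepting a null only after confirming depletion and trying knockdown or BMS-303141.

Findings vary between labs, so the thing to check is our own acetate group. It sprouted as well as vehicle, at the same dose and on the same readout I will use for the rescue. There is no suppression to hide anything, and the histone label shows that acetate reaches the pool I care about.

I will therefore do the ordinary analysis. Using mean log sprout length, I will calculate (combination − etomoxir)/(vehicle − etomoxir) and report its uncertainty across the four cultures. A value near one supports an acetyl-CoA shortage, while a precise value near zero counts against a shortage in that pool. I can start scoring this afternoon.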